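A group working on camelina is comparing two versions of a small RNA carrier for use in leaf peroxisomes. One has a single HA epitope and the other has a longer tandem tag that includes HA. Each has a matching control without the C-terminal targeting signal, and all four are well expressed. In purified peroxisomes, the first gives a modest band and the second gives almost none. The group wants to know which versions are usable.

Calling the second version a failure would confuse protein remaining with protein that entered. At harvest, the bookkeeping is:

Carrier present = carrier imported − carrier degraded − carrier exported.

A blot measures only the left side. Large losses can hide substantial import, while carrier outside the organelle keeps the total extract band strong. An antibody against the protein itself cannot recover those losses. Tags may promote them, but the mechanism is unproven and the sparse evidence comes from Arabidopsis.

The cargo has its own balance:

RNA present = RNA delivered − RNA lost.

A small RNA that survives inside can therefore accumulate as its carrier disappears. To attribute that RNA to import, purify each line beside its untargeted control and assay a known cargo across biological replicates. Require it in both total extracts, with comparable peroxisomal marker recovery. Accept any version whose cargo appears in peroxisomes only with the signal, although this gives no fraction imported.

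Since little carrier may remain, blot it separately with more peroxisomal protein than the marker needs. Choose that amount by a loading series and report it.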